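Half an hour in collagenase frees the T cells from mouse dura, the brain's outer covering. According to my reading, fewer survive if this comes before the hours of stimulation needed to measure cytokines, possibly because digestion leaves them fragile. The evidence is thin, but the idea travels: making cells measurable can reduce the number still fit to measure.

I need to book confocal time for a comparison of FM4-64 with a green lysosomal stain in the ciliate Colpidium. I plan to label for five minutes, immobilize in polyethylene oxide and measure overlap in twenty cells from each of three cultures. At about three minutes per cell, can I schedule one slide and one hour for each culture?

My last cell would have been restrained for an hour, ample time to change in response. Immobilization is my equivalent of digestion, and cells with normal trafficking are my survivors. Unlike dead T cells, though, altered cells might look fine and stay in my data.

Mounted Tetrahymena can acquire apparent multivesicular phagosomes that concentrate FM4-64, possibly a stress response. They become commoner with time, particularly in polyethylene oxide. I don't know that Colpidium does this. If it does, overlap could fall or rise, depending on whether the bodies take the green stain, and I'd misjudge delivery to lysosomes.

The dura remedy is to swap the steps, but I can't image before mounting. I'll book a pilot instead, watching for large dye-filled bodies with vesicles inside. If they appear, the time at which they become common will set each slide's limit, and I'll budget for several fresh mounts per culture. I'll inspect each cell from top to bottom in FM4-64 alone, note its time since mounting, and count it towards my twenty only if it has few or none.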